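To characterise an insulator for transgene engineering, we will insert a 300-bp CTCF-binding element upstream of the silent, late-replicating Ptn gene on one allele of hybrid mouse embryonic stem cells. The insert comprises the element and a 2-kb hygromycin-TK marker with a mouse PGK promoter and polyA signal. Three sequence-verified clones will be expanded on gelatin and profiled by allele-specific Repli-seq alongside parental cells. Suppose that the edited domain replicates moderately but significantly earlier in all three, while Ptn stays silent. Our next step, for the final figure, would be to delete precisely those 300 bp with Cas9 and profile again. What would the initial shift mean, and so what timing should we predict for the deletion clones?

Three concordant clones make a clonal accident unlikely, and sequence verification deals with a scrambled insert. The unedited homologue is also a good internal control, since drift or partial differentiation on gelatin should affect both alleles, while the parental profile accounts for any existing difference between the haplotypes. I would accept that the insertion advances replication.

The attribution is much weaker. The edited allele has gained about 2.3 kb, most of it a transcription unit driven by a promoter that is highly active in embryonic stem cells. An active promoter brings accessible, acetylated chromatin and transcription into a late domain, which can favour earlier origin firing. Hygromycin selection also recovers precisely those clones in which the unit works. All three share it, so their agreement cannot distinguish marker from element.

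Silence of Ptn does not rescue the argument. It excludes activation of that gene as the cause, but the marker transcript ends at its own polyA signal and can be abundant without any Ptn RNA appearing. A moderate advance is quite compatible with such a short, active unit. The CTCF element could conceivably alter contacts with earlier chromatin or protect the marker from silencing, but CTCF binding alone is a poor reason to expect earlier initiation, and nothing here shows that a new boundary has formed.

The proposed deletion leaves the stronger candidate in place. Unchanged timing would show that the element is unnecessary for maintaining the shift, leaving the final figure without a demonstrated cause.

I would read the shift as an effect of the whole insert, probably the PGK-driven marker, and predict that the deletion clones will stay about as early as the insertion clones. I am fairly confident, although the marker's role is unproven. Before assigning any timing function to the insulator, excise the entire marker, including its promoter, and profile the allele carrying the element alone.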